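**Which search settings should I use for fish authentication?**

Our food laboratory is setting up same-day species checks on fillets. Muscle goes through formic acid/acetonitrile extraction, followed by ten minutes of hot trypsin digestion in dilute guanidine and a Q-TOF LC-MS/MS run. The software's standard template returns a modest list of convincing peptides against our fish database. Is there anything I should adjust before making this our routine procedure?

**Best answer**

Raise the missed-cleavage limit to five first. Ten minutes may leave most peptides only partly cut, and a template allowing two uncut sites cannot match those with more. Your list looks convincing because it only shows what the template permits.

To see what was really fragmented, export all MS/MS precursors, unmatched ones included, and make a histogram of M = z × (m/z − 1.0073). A big fraction above 3,000 Da suggests unfinished digestion. Admit peptides up to roughly 6,000 Da, with length and charge ranges to match.

Next, rerun several fillets at each limit from two to five, changing nothing else and filtering at 1% FDR. Continue upward while counts climb, and put the lowest value near the plateau in your procedure. The extra matches should carry extra uncut sites, stand well clear of decoys, and have isotope spacing consistent with their charges.

A two- to threefold peptide gain is plausible, although that expectation rests on limited bacterial evidence and needs checking in fish. Protein counts may rise less. A large gain also means your digestion deserves improvement.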